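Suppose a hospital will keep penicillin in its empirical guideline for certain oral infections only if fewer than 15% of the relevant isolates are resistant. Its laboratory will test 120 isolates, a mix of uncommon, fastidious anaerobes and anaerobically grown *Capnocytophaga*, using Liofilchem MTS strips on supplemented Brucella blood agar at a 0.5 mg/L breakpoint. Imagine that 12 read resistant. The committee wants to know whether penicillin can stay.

**1. Does a rate of 10% satisfy the rule?**

It cannot settle the matter. In this kind of collection, strips miss about half of the penicillin resistance that agar dilution detects, so 10% is a probable underestimate. A confidence interval would describe sampling error and leave this bias untouched.

**2. Could the committee double the figure, or have the 12 resistant isolates confirmed?**

Neither would answer the question. The gap varies by genus and may vary between laboratories, so it cannot serve as a multiplier. Confirming the 12 would reveal no missed resistance, because any misses are among the other 108.

**3. What should the decision rest on?**

Retest those 108 by agar dilution, using doubling penicillin concentrations that span the same 0.5 mg/L breakpoint and including reference strains. Add the newly resistant isolates to the original 12, divide by 120, and state the methods used. Just six additional resistant isolates would bring the rate to 15%. The committee should defer its decision and keep penicillin only if the rate after retesting is below that limit.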